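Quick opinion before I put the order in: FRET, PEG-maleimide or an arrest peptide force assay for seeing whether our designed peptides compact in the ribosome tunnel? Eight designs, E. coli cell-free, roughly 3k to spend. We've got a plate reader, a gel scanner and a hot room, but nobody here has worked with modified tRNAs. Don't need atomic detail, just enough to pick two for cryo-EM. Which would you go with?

I'd go with PEG-maleimide. It reports how far the chain reaches along the tunnel, so it can detect simple helical compaction, and with your hot room it should fit the budget. FRET would spend too much of your money and time on modified tRNAs.

Put a single cysteine just N-terminal to each design, with no others in the chain, and stall on stopless PCR templates in a PURE-type system. First calibrate with an extended control and a helical polyalanine control, placing the cysteine about 20 to 45 residues from the tRNA. Then run all eight at the three lengths that best separate those controls, plus a fully exposed length, around 60. Exposed labelling may plateau at a different level for each design, so a low value alone needn't mean compaction. Triplicates at 5 µL use 480 µL of reaction, plus calibration.

Order the kit, 35S-Met, gene fragments and 5 kDa PEG-maleimide, and check that your scanner reads phosphor screens. Pellet the complexes, label with fresh 1 mM reagent for about two hours on ice, and quantify peptidyl-tRNA on neutral gels. Take the two designs that need the longest chains to reach half their own plateau and still label well in SDS, favouring stable complexes because you'll need those for grids.

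The force assay wins if your designs are miniature folded domains or need their own cysteines. It only requires measuring full-length versus arrested product across linker lengths, and gives you SecM constructs to adapt for cryo-EM, but a helix that pulls weakly could be missed.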